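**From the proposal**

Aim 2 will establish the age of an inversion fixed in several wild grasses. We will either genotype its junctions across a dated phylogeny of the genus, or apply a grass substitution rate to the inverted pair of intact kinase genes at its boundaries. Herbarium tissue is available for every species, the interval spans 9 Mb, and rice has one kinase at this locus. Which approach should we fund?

**Review**

The second approach infers a shared birthday from a present-day arrangement. Where a two-step history can leave the same arrangement as a single step, dating the first step exaggerates the age of the second.

The kinases may have duplicated after the split from rice and been parted by the inversion much later. You would then place the inversion too early, perhaps in an ancestor that never carried it.

Breakage between tandem copies mimics staggered-break duplication, and fly evidence, though limited, shows that it cannot be dismissed as improbable. Whether it happened in these grasses needs checking.

Fund the genotyping. Give the age as lying between the carriers' shared ancestor and their split from the nearest noncarriers. Align both boundaries with an uninverted relative, including noncoding DNA, and quote kinase divergence only as an approximate maximum unless that alignment supports one simultaneous event.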